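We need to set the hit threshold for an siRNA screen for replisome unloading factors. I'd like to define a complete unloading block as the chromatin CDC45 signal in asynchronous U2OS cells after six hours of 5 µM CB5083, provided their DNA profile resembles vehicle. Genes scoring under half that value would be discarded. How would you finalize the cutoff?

That benchmark probably includes CDC45 at stalled forks, so you could discard real hits. CB5083 diminishes synthesis and sharply slows S phase behind a normal-looking profile.

Measure the delay by giving 10 µM EdU for 25 minutes, washing, and then adding drug or vehicle. At zero, six and eight hours, locate undivided labeled cells with (mean DNA − G1 peak)/(G2 peak − G1 peak), and compare their advance.

Base the cutoff instead on G2 CDC45 after LRR1 depletion (50 nM siRNA, 72 hours), which causes retention without reducing EdU incorporation.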